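A peak at 4.8 Å in an X-ray scattering pattern is the customary sign that peptides have formed β-sheets. Some fibrils made of these sheets give no such peak, possibly because they pack at a slant. Anyone relying on it declares the sheets missing, although infrared spectroscopy finds them.

A familiar signature may thus belong to only one of a structure's forms.

**Worked case**

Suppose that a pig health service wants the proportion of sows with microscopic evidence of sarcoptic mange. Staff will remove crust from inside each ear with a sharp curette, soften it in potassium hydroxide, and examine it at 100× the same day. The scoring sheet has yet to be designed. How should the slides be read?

The sheet will decide which appearances count, and any that it omits will become negatives. A mite's rounded outline or an egg's smooth oval is the equivalent of the peak. Curettes can destroy the first and hatching breaks the second, so demanding either could make the herd look cleaner than it is.

In human scabies, fragments often occur without intact mites or eggs. Whether they matter as much in sows needs checking. Alongside mites, eggs and pellet piles, provide one illustrated category for legs, mouthparts and body pieces, and another for opened or partial shells. Get second opinions on ambiguous slivers, then calculate how many sows are positive through fragments alone.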